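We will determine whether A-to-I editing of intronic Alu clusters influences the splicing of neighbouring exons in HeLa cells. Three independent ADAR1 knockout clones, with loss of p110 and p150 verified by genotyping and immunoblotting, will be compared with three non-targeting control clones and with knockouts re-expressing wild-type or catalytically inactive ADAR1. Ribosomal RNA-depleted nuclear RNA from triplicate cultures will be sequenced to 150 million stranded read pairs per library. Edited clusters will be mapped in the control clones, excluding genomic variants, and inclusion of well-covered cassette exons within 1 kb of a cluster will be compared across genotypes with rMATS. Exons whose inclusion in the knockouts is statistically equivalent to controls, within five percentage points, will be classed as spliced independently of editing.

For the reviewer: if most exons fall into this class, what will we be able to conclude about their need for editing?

Unchanged inclusion argues against a need for editing only if the nearby editing has actually gone. The proposal verifies loss of ADAR1 protein, but maps editing only in the controls. HeLa cells can also express ADAR2, a nuclear enzyme that acts on double-stranded regions of pre-mRNA, including paired Alus. I expect most Alu editing to disappear with ADAR1, but some sites may remain edited, although results on how much editing ADAR2 sustains differ between laboratories. An exon that depends entirely on one of those sites would splice normally in every knockout and be wrongly classed as independent. Neither rescue would expose this, since ADAR2 remains in both.

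Several other sources of a false negative are well handled. Verifying loss of both p110 and p150 excludes a surviving isoform, and three clones make an individual clone's quirks an unlikely explanation. Deep nuclear sequencing should capture the relevant introns. Requiring statistical equivalence also prevents noisy exons from qualifying simply because they missed significance.

A further limit is that inclusion is averaged over edited and unedited transcripts, and many Alu sites are edited in only a small minority. If a decisive site is edited in 3% of transcripts, it could switch splicing in every one of them and still move overall inclusion by only about three points. Such an exon could pass the equivalence test. Its overall inclusion would owe little to editing, although editing would strongly affect the molecules carrying it.

As written, the result would support, with good confidence, the conclusion that most tested exons do not need ADAR1 to maintain inclusion within five points in HeLa cells. It would not establish independence from editing for any given exon. I recommend proceeding with two changes that need no new libraries. The applicants should measure editing at each cluster in the knockout reads, treating exons with persistent editing or inadequate intronic coverage as unresolved. They should also report control editing levels, reserving the independent class for exons whose neighbouring sites were substantially edited and then demonstrably lost that editing.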